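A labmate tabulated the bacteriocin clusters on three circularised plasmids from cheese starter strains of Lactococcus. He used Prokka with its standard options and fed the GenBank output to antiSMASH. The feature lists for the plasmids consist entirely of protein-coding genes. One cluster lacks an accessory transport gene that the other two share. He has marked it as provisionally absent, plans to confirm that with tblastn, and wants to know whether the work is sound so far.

The work is sound. Passing Prokka output to antiSMASH can hide a gene when a predicted RNA, even a spurious tRNA facing the other way, overlaps its reading frame and causes Prokka to discard it. Letting antiSMASH find genes in the raw DNA avoids that loss. On these plasmids, however, Prokka predicted no RNAs at all, so none could have displaced the transport gene. He can keep his annotations and his table, run the search he has planned, and report the absence if no counterpart turns up.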